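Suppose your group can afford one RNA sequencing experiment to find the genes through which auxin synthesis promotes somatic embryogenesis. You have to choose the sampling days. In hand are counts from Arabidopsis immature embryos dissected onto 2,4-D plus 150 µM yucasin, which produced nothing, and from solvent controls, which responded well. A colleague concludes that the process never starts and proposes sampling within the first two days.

An embryo count of zero looks the same whether development was blocked or the explant died. And freshly dissected embryos placed directly on yucasin can all die, however good the controls look. You could spend your whole budget sequencing dying tissue. We have only one laboratory's word for that lethality, so check your own explants for bleaching and arrest.

Before choosing dates, run the culture again. Give everything one day on 2,4-D medium without inhibitor, and then transfer to yucasin or matched solvent. That day lets the tissue survive, and treatment still begins about five days before new embryo identity is detectable. Confirm that the explants grow.

Now image a WOX2 reporter from day 5 to day 9. Normally, faint cotyledon signal appears on day 6 or 7 and then brightens. On 150 µM yucasin, expect it to appear and fade. That points to a failure to maintain identity, so sample around the time the groups diverge. You still haven't excluded a role in initiation, since residual synthesis or auxin from the first day could contribute.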